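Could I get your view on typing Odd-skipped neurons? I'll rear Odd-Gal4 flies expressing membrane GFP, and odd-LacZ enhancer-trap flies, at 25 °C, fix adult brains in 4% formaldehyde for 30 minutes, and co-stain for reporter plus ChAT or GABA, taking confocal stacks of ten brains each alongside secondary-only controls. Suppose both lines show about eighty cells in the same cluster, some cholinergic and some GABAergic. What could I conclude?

The signal begins with regulatory DNA and passes through Gal4 and GFP, or through β-galactosidase, before becoming a cell count. Either reporter could include unrelated cells, miss true ones or persist after odd transcription has stopped. To overturn a mixed transmitter identity, however, essentially all the cholinergic cells or all the GABAergic cells would have to be spurious in both lines. Two different reporters giving the same position, number and mixture make that unlikely. Shared enhancers or persistent reporter could still affect a few cells, so Odd antibody staining or in situ hybridisation would be needed only for a firm claim about current expression in each one.

The transmitter markers can also be lost along the way. Some GABA escapes during formaldehyde fixation, and much ChAT travels to terminals, leaving cell bodies faint. Both losses mainly produce unassigned cells and would not create positive ones. Signal from neighbouring cells is a smaller concern when staining is scored within the reporter-marked soma in single optical sections, and the secondary-only controls address nonspecific secondary binding.

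The supported conclusion is that the adult Odd-skipped cluster, as marked by two concordant reporters, contains about eighty cells and includes both cholinergic and GABAergic neurons, making it a mixed population with probable excitatory and inhibitory members. The positive fractions are best treated as minimum estimates. Unstained cells cannot be assigned another transmitter by default, and separate ChAT and GABA stains do not test whether any individual cell contains both.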